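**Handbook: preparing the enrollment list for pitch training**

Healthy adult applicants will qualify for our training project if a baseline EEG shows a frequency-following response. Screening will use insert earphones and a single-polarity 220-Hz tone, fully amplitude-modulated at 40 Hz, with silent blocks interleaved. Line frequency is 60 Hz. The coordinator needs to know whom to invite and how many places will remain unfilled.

The modulation puts sound at 260 Hz as well as 220 Hz, and that affects who qualifies. Healthy adults occasionally pass at this upper sideband alone, though the evidence is modest. A carrier-only screen would turn them away and overstate the vacancies.

1. Specify 220 and 260 Hz before screening. The carrier stays because it is detected more often, while the 180-Hz sideband goes because it is a line harmonic.
2. Average trials in time to suppress noise, then test both spectral peaks. Use one rule throughout so that applicants are judged equally.
3. Put separate, matched silent epochs through that whole rule, tightening it if it exceeds the intended false-positive rate. Otherwise, the extra target could enroll people on noise.
4. Record with the tube clamped and disregard persisting peaks, because stimulus leakage can mimic either response.
5. Where neither passes, review noise and trial count, then write "not detected," since impairment has not been shown.
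6. Invite applicants with a verified response at either frequency, note which passed, and calculate the vacancies from that list.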